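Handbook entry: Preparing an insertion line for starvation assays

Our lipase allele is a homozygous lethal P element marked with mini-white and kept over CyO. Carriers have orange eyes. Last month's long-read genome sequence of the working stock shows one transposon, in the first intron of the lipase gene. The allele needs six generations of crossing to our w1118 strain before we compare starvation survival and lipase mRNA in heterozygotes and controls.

A hasty assay of the balanced stock would credit the allele with effects of the balancer and genetic background, so complete all six crosses.

1. Check the insertion count. Eye colour misleads when a chromosome carries two mini-white elements that recombine apart. Both may be homozygous lethal, the paler may be the wanted one, and the wrong line may even overexpress the target. Such stocks need a separate line and a junction PCR for every shade. Our sequence shows one element in the right gene, so pigment tracks the allele and ordinary selection is sufficient.
2. Cross to w1118 and collect pigmented, straight-winged virgin daughters. This removes CyO.
3. Cross pigmented virgins to w1118 males in each remaining generation, because recombination occurs in females. Carriers can be pooled, since all have the same insertion.
4. Assay carriers against white-eyed siblings, which share their background and rearing.
5. Use several biological replicates for qPCR, because a heterozygote may lose well under half its transcript.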